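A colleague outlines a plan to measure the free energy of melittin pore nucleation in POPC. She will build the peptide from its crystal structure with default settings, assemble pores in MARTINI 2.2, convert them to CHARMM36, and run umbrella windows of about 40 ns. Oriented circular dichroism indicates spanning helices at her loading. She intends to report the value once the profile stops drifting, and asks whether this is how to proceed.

Building from the crystal structure brings in a kinked secondary structure assignment, and short atomistic windows retain the resulting starting structures. In cholesterol-free POPC, expect roughly 25 kJ/mol more than with a continuous helix, although both profiles look converged. Your spectra make the helix the working default, without proving its lower value correct. Labs differ on this effect, so check it yourself by preparing both assignments identically and computing profiles from three independent replicas each. Use the helix if they agree within replica error. Otherwise, report both as dependent on preparation.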